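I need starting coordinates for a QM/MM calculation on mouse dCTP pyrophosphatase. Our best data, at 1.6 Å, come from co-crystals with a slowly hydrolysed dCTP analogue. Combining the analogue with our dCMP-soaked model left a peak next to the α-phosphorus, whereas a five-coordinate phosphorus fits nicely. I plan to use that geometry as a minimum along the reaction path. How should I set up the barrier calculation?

Settle what the crystal contains before computing a path through it. Your five-coordinate species may be substrate plus a product pose you have not modelled. Soaked dCMP can bind with a relaxed phosphate, whereas dCMP born in the site can stay as inversion left it, even with no ordered metal or leaving group. Its new oxygen could be your peak.

1. Repeat the original co-crystallization and let the drops run to completion without extra analogue, sampling several ages.
2. Require omit maps with a strong monophosphate and no outer phosphates. Build dCMP from these maps, starting without ligand.
3. Compare it with the soak. The difference has been established for just one enzyme, so see whether yours places an oxygen in the peak.
4. Refit the original data with substrate at q and this product at 1 − q, keeping both tetrahedral.

If the peak clears and the leaving group is weaker than the α-phosphate, use those two structures as your endpoints. Let the calculation test whether any minimum lies between them.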